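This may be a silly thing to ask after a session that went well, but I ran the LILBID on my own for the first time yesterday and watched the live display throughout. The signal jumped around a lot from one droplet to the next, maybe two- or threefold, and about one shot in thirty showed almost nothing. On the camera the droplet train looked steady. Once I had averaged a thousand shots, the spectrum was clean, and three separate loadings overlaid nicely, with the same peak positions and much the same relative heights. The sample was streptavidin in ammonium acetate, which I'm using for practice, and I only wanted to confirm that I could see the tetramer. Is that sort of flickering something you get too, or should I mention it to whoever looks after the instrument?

That flickering is normal for LILBID, and there is nothing you need to report. Each droplet meets the laser pulse at a slightly different position, and the pulse energy varies a little too, so the ion yield changes from shot to shot. Two- or threefold variation is unremarkable, and the occasional near-blank is usually just a glancing hit. Differences that small won't show on the camera.

The averaged spectrum is what counts, and three loadings with matching positions and relative heights are good evidence that both you and the instrument were working well. If your peaks fit a mass of about 53 kDa for the usual core streptavidin, or somewhat more for longer forms, you have your tetramer.

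Save yesterday's spectrum with the laser energy, delay settings and rough blank rate, as it will make a useful reference at the start of future sessions. It would only be worth speaking to someone if blanks became much more frequent, the droplet train began to wander, or the averages stopped agreeing.

For your next practice run, try stepping up the laser energy and watching the tetramer give way to smaller subunit peaks. It gives you a good feel for gentle and harsh conditions.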